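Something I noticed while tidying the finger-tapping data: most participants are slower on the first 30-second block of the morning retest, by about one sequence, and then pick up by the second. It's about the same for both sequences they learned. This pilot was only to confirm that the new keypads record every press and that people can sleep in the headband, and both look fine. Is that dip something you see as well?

That dip is common in finger tapping and is usually called warm-up decrement. People take a block to regain their rhythm after a break, and losing about one sequence, equally on both, with recovery by block two is nothing to worry about.

Your pilot has done its job, so I'd go ahead with the main study. Keep the retest at a consistent time, at least 30 minutes after waking, so grogginess doesn't add to the dip.

Just decide beforehand how you'll score that first block, since including it lowers the apparent overnight gain. Comparing the last three training blocks with retest blocks two to four is reasonable, with the first reported separately. An equal dip cancels out when you compare the two sequences anyway.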